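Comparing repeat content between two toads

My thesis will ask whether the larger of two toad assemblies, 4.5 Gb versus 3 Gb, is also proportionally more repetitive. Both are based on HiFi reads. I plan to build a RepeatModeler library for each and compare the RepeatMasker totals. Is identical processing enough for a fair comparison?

Identical processing can still leave a major component out of both totals. Give each assembly its own Tandem Repeats Finder (TRF) run as well.

The known example is the slug *Deroceras laeve*. In its large long-read assembly, RepeatModeler with RepeatMasker reports scarcely any satellites and fails to pick up most tandem sequence. What TRF adds exceeds a quarter of the whole assembly. Your toads could have a different gap, or little gap at all, so don't add a fixed allowance.

For each toad, finish RepeatMasker, turn the interspersed hits into Ns in a duplicate FASTA, and run TRF on it. Use the same recorded settings for both, as the maximum period limits which units get reported. Merge overlapping calls, because an array can be listed more than once. Now divide the length of the TRF and RepeatMasker union by that assembly's length.

Show RepeatMasker's coverage, including simple and low-complexity hits, next to the extra TRF coverage, and base your thesis comparison on the two combined totals.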